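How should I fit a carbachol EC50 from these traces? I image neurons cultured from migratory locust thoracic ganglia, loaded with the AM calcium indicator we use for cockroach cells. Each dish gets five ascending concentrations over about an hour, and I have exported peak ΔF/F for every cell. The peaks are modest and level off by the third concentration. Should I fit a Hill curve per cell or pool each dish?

First establish that your dye still reports calcium at the end of that hour. Give 5 µM calcimycin early to some dishes and late to others. This ionophore bypasses receptors, so a feeble response points to the indicator, and a smaller late response suggests it is being lost.

Locust neurons in culture rapidly trap and export several common AM dyes, even ones that suit other insects. Your highest concentrations come last, so dye loss could create that plateau and pull the EC50 down. Neither pooling nor detrending restores the missing signal.

Run Cal-520 AM beside your dye, loading at 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3. You want even, steady fluorescence and strong ionophore responses at both times. The dye failures are one laboratory's observations, and support for Cal-520 comes from antennal lobe cultures, so verify it in thoracic cells.

If your dye passes, keep your data. Otherwise, record again with one that does. Then fit each cell and summarize by independent culture.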